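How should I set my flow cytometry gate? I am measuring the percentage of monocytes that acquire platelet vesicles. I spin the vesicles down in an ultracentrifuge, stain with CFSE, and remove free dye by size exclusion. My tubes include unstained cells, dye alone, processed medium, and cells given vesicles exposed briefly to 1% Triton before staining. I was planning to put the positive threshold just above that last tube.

That gate could discard nearly all your positive cells. The Triton sample may still contain unlysed vesicles or stained protein clumps, and a cytometer registers both. It can match the untreated sample even when the dye and medium tubes are negative. Gate using those blanks, and treat the Triton tube as a separate measurement. This behavior is thinly documented, so check whether your treatment actually cleared particles: compare counts and fluorescence in both column eluates, and seek surviving membranes by electron microscopy. Until that is settled, call positive cells CFSE-associated without attributing the signal to vesicles.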